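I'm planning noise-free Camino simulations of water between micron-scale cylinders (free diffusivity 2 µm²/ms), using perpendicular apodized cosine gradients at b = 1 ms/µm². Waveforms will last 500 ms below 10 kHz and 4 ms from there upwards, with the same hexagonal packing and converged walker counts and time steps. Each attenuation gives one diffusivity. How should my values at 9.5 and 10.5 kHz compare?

The thing to check is that the duration drops 125-fold between those two points, which might put a step in the curve. At fixed b, the attenuation mainly reports the diffusion spectrum averaged over the waveform's encoding peak, so duration matters if that peak becomes broad enough for the spectrum to curve across it.

At 10.5 kHz, 4 ms still holds 42 cycles. The peak is roughly 250 Hz wide, only about 2% of its centre frequency, and the spectrum is smooth on that scale. The 500 ms waveform has a much narrower peak, but both effectively sample a single frequency, and apodization keeps low-frequency leakage small.

Could the shorter waveform leave walkers sampling different surroundings, making the decay non-Gaussian? In 4 ms, free displacement is roughly 4 µm along each axis, enough to explore a micron-scale repeating geometry. The phase also accumulates over dozens of cycles, so at this modest b any such bias should be small.

That leaves the real frequency dependence. The length probed, the square root of D/ω, is roughly 0.18 µm. Provided the gaps are wider than that, the shortfall from free diffusivity scales approximately as the inverse square root of frequency, shrinking by about 5% between your points.

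The two values should therefore be very close, both below 2 µm²/ms, with 10.5 kHz slightly higher, by roughly a percent or two depending on packing, and no appreciable step from the duration change.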